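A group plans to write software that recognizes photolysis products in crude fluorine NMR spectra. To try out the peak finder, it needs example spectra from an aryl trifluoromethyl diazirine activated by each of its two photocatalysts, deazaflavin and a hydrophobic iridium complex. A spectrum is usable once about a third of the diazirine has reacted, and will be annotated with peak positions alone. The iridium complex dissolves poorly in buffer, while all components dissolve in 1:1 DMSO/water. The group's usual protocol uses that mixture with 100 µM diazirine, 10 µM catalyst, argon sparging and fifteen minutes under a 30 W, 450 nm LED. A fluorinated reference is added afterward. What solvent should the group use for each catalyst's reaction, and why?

The spectra are test material for a peak finder and will carry only peak positions. Each reaction therefore has to consume about a third of the diazirine and give visible product signals. Nobody will be inferring yields, mechanisms or behaviour in a biological buffer from them.

DMSO keeps everything dissolved, but at half the volume it is also a potential reactant. It can intercept the carbene as an ylide or donate oxygen to give the trifluoromethyl ketone, which would largely hydrate. Water competes to give the alcohol. That would matter if the product distribution were meant to represent aqueous labelling, but a solvent-derived fluorine signal is a perfectly good peak to find. Solvent effects on chemical shifts are similarly harmless, because positions will be marked on the spectra as recorded.

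Excited deazaflavin can abstract hydrogen or transfer electrons as well as energy, so its products may differ from those obtained with iridium. That only adds variety. Moving it into buffer would create a second protocol for no benefit, while moving the iridium complex would risk precipitation and poor conversion.

Argon removes oxygen that would quench the catalysts, but it can also carry off a volatile diazirine, and the lamp warms the sample as it illuminates it. Neither looks serious in an established protocol with a brief exposure and plenty of organic cosolvent. The reference goes in afterward, so it cannot affect the photochemistry. Any fluorine on the iridium ligands or counterion could add small signals, which can be marked like the rest.

The practical limit is sensitivity, since a third of the starting material is only about 33 µM, spread over several products. That calls for enough scans and gives no reason to change solvent.

The group should use 1:1 DMSO/water for both catalysts, following its usual protocol. On the first spectrum from each, I would confirm that roughly a third has reacted and that the product peaks stand clear of the noise. I am confident that this solvent suits the purpose.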